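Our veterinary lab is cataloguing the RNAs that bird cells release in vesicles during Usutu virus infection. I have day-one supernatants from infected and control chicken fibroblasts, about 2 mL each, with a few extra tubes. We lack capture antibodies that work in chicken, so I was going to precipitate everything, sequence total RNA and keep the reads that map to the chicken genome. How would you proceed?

Mapping comes too late, because coprecipitated virions will already have used up reads and may carry chicken RNA themselves. Instead, use their greater sensitivity to heat to expose their RNA for digestion while vesicles remain closed.

Clear both infected and control supernatants for an hour at 5,000 × g and 4°C. **Add RNase A to 1 U/mL first, then incubate for an hour at 56°C**, with no detergent. Skipping the enzyme leaves residual viral RNA even when infectivity is gone. Next, spin for 15 minutes at 3,000 × g and 4°C, and precipitate the supernatant with ExoQuick-TC. Remove all liquid and dissolve the pellet in guanidinium lysis reagent to stop the RNase.

This is an extrapolation from West Nile virus, so divide your extra tubes among no treatment, heat only and the full treatment. Plaque assay and viral RT-PCR should both go from positive in untreated pellets to negative in fully treated ones. Stay in containment until inactivation is established, and check for vesicle damage by electron microscopy and host RT-qPCR.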